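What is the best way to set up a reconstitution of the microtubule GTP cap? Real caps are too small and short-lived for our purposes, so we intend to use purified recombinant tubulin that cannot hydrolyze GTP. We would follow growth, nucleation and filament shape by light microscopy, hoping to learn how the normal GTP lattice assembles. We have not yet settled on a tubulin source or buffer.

The usual choice is the most conservative catalytic mutant, αE254Q, but it changes the very properties you want to measure. In human α1B/βIII tubulin, expect about 1.5-fold faster growth than wild type, nearly threefold faster nucleation and more curvature in the presence of EB3.

If you are free to choose, use that human tubulin in PIPES buffer with EB3, and make Q the minority partner of αE254N. Seeded reactions containing 2 µM Q, 8 µM N and 1 mM GTP assemble essentially like wild type.

For another species, isotype or buffer, or for growth without EB3, treat 20% Q as your opening ratio. Run it beside the corresponding wild type on seeds, both at 10 µM total. Inspect decoration using 40 nM fluorescent EB3, in its own sample if your assay has none. Try reducing Q for fast or curved growth, and increasing it for slow growth or segmented binding. Once speeds agree, adopt that ratio if nucleation and protofilament number also match, and keep adjusting if they do not.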